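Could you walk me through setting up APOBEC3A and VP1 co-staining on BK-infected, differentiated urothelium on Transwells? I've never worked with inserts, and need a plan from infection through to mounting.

Plan on about three weeks from infection to fixation. APOBEC3A appears once infected cells are dying and being shed, so earlier sheets can be VP1-positive with little APOBEC3A.

Use clear 12 mm, 0.4 µm polyester inserts, with 0.5 ml above and 1.5 ml below. Once TEER exceeds about 1,000 ohm·cm², add BK apically at an MOI around 1 in 200 µl for four hours at 37°C, under level 2 containment. Rinse, then feed every two to three days without touching the membrane. I'd harvest on day 21, adding days 14 and 28 if possible, each with a mock. Donor and dose can shift the timing, so fix sooner if the sheet starts breaking up.

Fix both sides in 4% formaldehyde for 15 minutes, washing gently because infected cells detach easily. Permeabilise in 0.5% Triton X-100 for 20 minutes and block in 5% goat serum for an hour.

Incubate overnight at 4°C with rabbit anti-APOBEC3A and mouse anti-BK VP1, titrating from about 1:100. Many APOBEC3A antibodies also recognise 3B and 3G, so check before naming the signal. Wash three times, add cross-adsorbed fluorescent secondaries at 1:500 with DAPI for an hour, and wash again. Include no-primary and interferon-treated controls.

Cut out the membrane with a scalpel, notch it for orientation and coverslip it cells up in antifade. Cutting it into quarters before staining makes one insert cover several antibody dilutions. Take confocal stacks, scoring VP1-positive cells, their neighbours and distant cells separately, since most APOBEC3A-positive cells will probably lack VP1.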